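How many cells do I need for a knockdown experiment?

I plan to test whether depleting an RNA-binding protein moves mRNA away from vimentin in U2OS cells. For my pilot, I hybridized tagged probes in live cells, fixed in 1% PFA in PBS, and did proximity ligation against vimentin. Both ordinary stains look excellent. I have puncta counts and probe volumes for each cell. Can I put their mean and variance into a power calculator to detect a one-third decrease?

Best answer: First rerun the pilot with methanol and acetone beside PFA, and compare the ligation signal itself. PFA can undercount mRNA-vimentin contacts even when both stains look excellent, and making it up in cytoskeletal buffer won't rescue it. Low counts carry more relative noise, so you could be sizing your experiment around a needlessly weak assay. Your probes have already hybridized, which frees you to fix for the protein.

1. Give the cells 15 minutes in growth medium after probe delivery.
2. Put one set in methanol for 10 minutes and acetone for 2 minutes. The convention is undiluted solvents at −20 °C, followed by three PBS washes. Treat the other set as before.
3. Titrate your antibodies for ligation, starting at two to twenty times your immunofluorescence dilution.
4. Give each fixative an untagged-probe control and a control treated with 6 mM acrylamide for 4 hours to disrupt vimentin.
5. Take whole-cell stacks of about 30 cells per condition, and repeat on another day.
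6. Compute puncta divided by probe volume, plus the percentage of probe volume overlapping ligation signal. Untagged probes should stay around 0.2% overlap or below, and acrylamide should remove almost all signal.
7. Pick the fixative with the most specific signal, provided probe volume and filament structure hold up. I would expect methanol to win.
8. Use that condition for your calculation. For 80% power at a two-sided 5% level, the number per group is roughly 16 × (SD/difference)², where your difference is one third of the control mean. Cells from one transfection aren't independent replicates, so use the variation between experiments to decide how many transfections you need.

Don't just multiply the old counts by a correction factor. The evidence covers only one antibody and cell line, and you need to measure the size of the effect in yours.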